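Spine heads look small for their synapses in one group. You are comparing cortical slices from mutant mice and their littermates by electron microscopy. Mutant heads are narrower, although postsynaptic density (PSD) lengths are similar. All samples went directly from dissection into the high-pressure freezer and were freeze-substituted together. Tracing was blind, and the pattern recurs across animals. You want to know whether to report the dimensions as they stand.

Small heads with normal PSDs can be an artefact when slices are fixed by aldehyde immersion and conventionally dehydrated. Reports of that effect conflict, so anyone using that route should verify each structure against frozen material.

Here, both groups were frozen from the outset and never underwent that sequence, so no shrinkage multiplier is called for. Keep the measured values, compare genotypes with the animal as the unit of replication, and report the narrower heads and similar PSDs as your finding, with confidence intervals.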